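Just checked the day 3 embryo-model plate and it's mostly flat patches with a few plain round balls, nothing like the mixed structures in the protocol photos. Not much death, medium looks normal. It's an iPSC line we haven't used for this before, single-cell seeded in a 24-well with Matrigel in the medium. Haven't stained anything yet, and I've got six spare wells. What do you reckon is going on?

First check when the Matrigel went in. If you're after mixed cysts containing germ cell-like cells, add it about 2 hours after seeding, with ROCK inhibitor still present. Waiting until the next day tends to give plain epiblast-like cysts or amniotic tissue, much as you describe. That timing is for Geltrex, so confirm it with Matrigel.

If timing was right, my best bet is that the seeding density doesn't suit this line. For amniotic sac-like structures, the window is narrow: sparse cells tend to give uniformly thin cysts, while crowded ones stay pluripotent or merge into sheets.

Next is the matrix, since cells flatten when they get too little Matrigel. Use a fresh aliquot, mix it into ice-cold medium, and check that any gel bed covers the centre of the well. Otherwise, this line may make too little BMP of its own.

Look at the balls under phase contrast today. Thick walls around a lumen suggest epiblast-like cysts, which may still break symmetry, while thin walls suggest amnion. Give them until day 5, then stain for OCT4, TFAP2A and brachyury, plus SOX17 with TFAP2C for germ cells.

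I'd use the six wells for half, normal and 1.5 times your density, each with Matrigel added at 2 or 24 hours. Around 30,000 cells/cm² and 4% are typical. Start from a clean, 70% confluent culture, remove ROCK inhibitor 24 hours after seeding and photograph then, since attachment differs between lines.

If you get cysts that stay pluripotent, try 5 to 10 ng/mL BMP4 from day 2 next time. If everything stays flat, try 1.5 times the Matrigel, seed onto a thick gel bed or pre-aggregate overnight, alongside a line known to work.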